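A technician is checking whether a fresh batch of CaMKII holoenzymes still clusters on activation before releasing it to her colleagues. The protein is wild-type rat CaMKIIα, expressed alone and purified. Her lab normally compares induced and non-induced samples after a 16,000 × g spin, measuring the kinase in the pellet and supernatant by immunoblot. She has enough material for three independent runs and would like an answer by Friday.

**1. What would a hasty result get wrong, and is the spin to blame?**

It would count everything in the induced pellet as clustering, including background material that comes down anyway. The spin itself is suitable. Force becomes a problem with CaMKIIβ, whose induced clusters largely remain in the supernatant at 16,000 × g, probably owing to smaller size or lower density. Detecting those calls for 30 min at 100,000 × g. This batch contains only wild-type α, whose clusters sediment at the lower force while free holoenzymes stay dissolved. She should use the lab's normal assay.

**2. How should she carry out the check?**

She first removes existing aggregates from the stock, for which 45 min at 100,000 × g and 4 °C is sufficient. She then combines 0.5 µM kinase with 1 µM calmodulin, 2 mM CaCl2, 10 mM MgCl2 and 1 mM ADP in low-salt buffer at pH 6.4 and leaves it for 5 min at room temperature. The comparison tube contains EGTA at pH 7.4 and lacks calcium, calmodulin and ADP.

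She centrifuges equal volumes at 16,000 × g for 30 min at 4 °C, separates each supernatant from its pellet, and blots equivalent portions. For every tube, she divides the pellet signal by the sum of the pellet and supernatant signals. Her report gives this fraction for both conditions, together with the induced-to-control ratio, for all three runs.

**3. What would justify releasing the batch?**

The control should remain mostly soluble, and induction should reproducibly move more kinase into the pellet. That pattern shows that the batch forms large clusters, which answers her question without a faster assay spin. A heavy control pellet would send her back to inspect the stock. If induction had no effect, she should check the buffer pH, reagents and protein, because healthy α is expected to respond under these conditions.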